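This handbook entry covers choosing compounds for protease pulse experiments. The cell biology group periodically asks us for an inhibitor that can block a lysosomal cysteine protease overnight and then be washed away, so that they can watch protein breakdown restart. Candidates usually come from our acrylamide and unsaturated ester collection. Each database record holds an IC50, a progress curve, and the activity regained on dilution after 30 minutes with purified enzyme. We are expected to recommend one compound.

1. Treat recovery in the database as inconclusive. These mild electrophiles can inhibit within minutes but become permanent over hours, so a compound that releases after half an hour may never wash out after a night.
2. Retest excess compound with the intended protease after 1 and 12 hours, extending to the full pulse length if needed. The change between times is the main selection criterion, and it does not transfer between enzymes or analogues.
3. Age vehicle controls and known reversible and irreversible inhibitors alongside, because spontaneous enzyme decay otherwise resembles inactivation. Verify compound stability as well.
4. Dilute 100-fold into substrate at about five times Km to limit rebinding. Express the final rate as a fraction of the corresponding vehicle rate.
5. Recommend a compound whose recovery stays high at both times. Set aside those with declining recovery, since they may be slow inactivators. Proving that mechanism takes further evidence, such as native mass spectrometry.
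6. Record the durations with your recommendation, because reversibility has been shown only for the period tested.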